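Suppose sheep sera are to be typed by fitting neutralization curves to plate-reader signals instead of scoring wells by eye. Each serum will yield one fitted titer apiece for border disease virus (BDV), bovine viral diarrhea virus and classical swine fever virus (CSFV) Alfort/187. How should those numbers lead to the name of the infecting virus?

Each curve measures antibodies against one strain, so the winning species depends on its representative. For pregnant ewes about six weeks after experimental Italian ovine pestivirus infection, endpoint titers generally follow this order:

CSFV genotype 2 (subgenotype 2.3) > BDV > CSFV genotype 1.

Using only Alfort/187 deletes the first term, so BDV tends to win. Curve fitting cannot restore it. Therefore include genotype 2 Diepholz, and ideally the ovine virus, from the start in an authorized laboratory. A clear lead for either suggests CSFV or a relative, without reliably saying which, so refer it to the veterinary authority.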